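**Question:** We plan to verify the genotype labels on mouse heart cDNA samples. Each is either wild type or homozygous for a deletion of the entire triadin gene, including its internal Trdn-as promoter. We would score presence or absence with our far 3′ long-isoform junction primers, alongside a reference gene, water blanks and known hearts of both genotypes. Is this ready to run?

**Best answer:** Those primers are named for one target, and in a different tissue a marker can pick up others. The vessel label Cdh5-CreERT2, for example, also marks some nonvascular cells in placenta. In heart, the Trdn-as promoter drives a sense RNA that splices onto triadin's distal exons, so much of your wild-type signal may not be long mRNA.

That matters only if you need to know which transcript you amplified. Both come from the DNA that your deletion removes, so either establishes that a sample is wild type. Run it as planned. Provided that the controls behave, score a product as wild type, and no product with a normal reference signal as deleted.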